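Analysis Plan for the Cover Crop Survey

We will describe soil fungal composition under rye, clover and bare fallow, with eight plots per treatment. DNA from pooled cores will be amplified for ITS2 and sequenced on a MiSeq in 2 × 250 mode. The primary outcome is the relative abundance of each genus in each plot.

Illumina reads are built one base per cycle, and for some fungal templates accuracy falls away in mid-read. Default processing can consequently eliminate those genera, however plentiful, during filtering and merging.

To retain them, all libraries will undergo primer and read-through removal followed by paired Trimmomatic trimming (SLIDINGWINDOW:5:20). Retained pairs will then enter DADA2 filtering, without fixed truncation, and error learning.

Because the effect's frequency in soil is unknown, we will also report genus counts and per-plot retention without window trimming. Should long amplicons be lost, we will analyze forward reads alone.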